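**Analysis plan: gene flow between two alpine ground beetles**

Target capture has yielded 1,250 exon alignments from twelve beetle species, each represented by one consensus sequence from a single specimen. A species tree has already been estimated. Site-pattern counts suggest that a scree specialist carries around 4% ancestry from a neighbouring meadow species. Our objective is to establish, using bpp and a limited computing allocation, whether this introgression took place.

**Planned inference.** A three-species fit will not suffice, because weak signals from single sequences can change verdict with the taxa and other events included. Twelve-species runs will therefore start first, on a fixed tree and random halves of the loci. We will also fit triplets and sets of about five, running the five- and twelve-species sets with and without major gene flow elsewhere. Under a uniform prior on introgression probability φ, support means B ≈ 0.01/Posterior(φ<0.01) exceeds 100. We will claim introgression only if support persists throughout. Conflicting verdicts will be reported as unresolved, with no run given precedence.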